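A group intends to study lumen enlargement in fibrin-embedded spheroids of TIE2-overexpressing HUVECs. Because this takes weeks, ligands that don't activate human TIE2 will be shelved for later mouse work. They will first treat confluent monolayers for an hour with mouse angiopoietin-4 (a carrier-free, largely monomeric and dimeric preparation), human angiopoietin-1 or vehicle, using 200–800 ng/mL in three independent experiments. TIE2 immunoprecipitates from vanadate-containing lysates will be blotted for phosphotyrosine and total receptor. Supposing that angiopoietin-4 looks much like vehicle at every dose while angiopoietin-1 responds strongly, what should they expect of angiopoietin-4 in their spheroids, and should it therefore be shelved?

A strong angiopoietin-1 response would show that the cells, immunoprecipitation and blot work. Vanadate guards against loss of phosphate after lysis, total receptor accounts for recovery, and three experiments across a fourfold dose range make a chance miss unlikely. The group could fairly conclude that this soluble angiopoietin-4 preparation adds little TIE2 phosphorylation at one hour. Shelving it requires the further assumption that it behaves the same way over a long culture in fibrin.

The state of the ligand makes that doubtful. TIE2 activation depends on clustering, generally by tetramers or larger assemblies, which angiopoietin-1 readily forms. Monomers and dimers could bind human TIE2 and still look like vehicle, so the blot cannot separate a species barrier from insufficient valency. In a gel, the same protein might accumulate on matrix or cell surfaces, or assemble further over time, and so be presented multivalently. Even without that, weak signalling sustained for days could enlarge a lumen. Overexpressed TIE2 tends to have appreciable basal phosphorylation, against which such a small increment would be hard to see. A powerful positive control does not establish sensitivity to it.

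None of this shows that angiopoietin-4 will work. It could be inert on the human receptor, or even antagonistic. But there is a real risk of discarding an active ligand, and more monolayer work would not remove it. Artificial clustering with an antibody, for example, would show what the protein can do when forced, leaving open what it does in fibrin. Meanwhile, adding one condition to spheroids that are being grown anyway costs wells and protein, but few extra days.

The blot therefore supports no confident expectation about lumens, and they should not shelve angiopoietin-4 on it. They should include the same preparation at 800 ng/mL in the first spheroid series, beside vehicle and angiopoietin-1. If lumens enlarge, it stays in the study. If they match vehicle while angiopoietin-1 enlarges them, it can be set aside for the mouse work.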